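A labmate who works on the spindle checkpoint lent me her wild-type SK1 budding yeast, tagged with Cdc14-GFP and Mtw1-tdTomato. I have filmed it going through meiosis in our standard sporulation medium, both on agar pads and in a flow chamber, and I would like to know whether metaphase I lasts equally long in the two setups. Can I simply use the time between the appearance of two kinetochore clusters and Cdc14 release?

You can. That interval becomes unreliable when MAD1 or MAD2 is deleted, because Cdc14 is then often released before the kinetochores split, and anaphase I has to be read from bulk Rec8 loss. You borrowed a wild-type strain, in which release reliably follows splitting, so no new reporter is needed.

For every cell, subtract the time of the first frame with two Mtw1 clusters from the time Cdc14 first spreads out of the nucleolus. Apply the same criteria to pads and chambers, then compare the durations across independent imaging sessions.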